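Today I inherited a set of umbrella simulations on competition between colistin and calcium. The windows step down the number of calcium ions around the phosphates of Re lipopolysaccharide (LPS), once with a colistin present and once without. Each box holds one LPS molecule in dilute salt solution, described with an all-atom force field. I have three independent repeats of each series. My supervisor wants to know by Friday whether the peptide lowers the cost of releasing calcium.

Most people would check overlap and convergence, reconstruct both profiles and take the difference. I see one possible reason to hesitate. In Martini 2 membranes, stripping calcium from an LPS patch can lock the packed sugars, ions and water in place. Colistin makes that happen earlier along the coordinate, so the comparison may point the wrong way. With such data I would inspect density maps and phosphate fluctuations first.

My boxes, though, each contain a lone atomistic molecule in solution. There is no coarse-grained headgroup layer to freeze collectively, so that concern does not apply, and the ordinary analysis is right.

I will trim the equilibration period, verify that adjacent windows share sampled values, and combine them by weighted histogram analysis. I will then see whether the first and second halves agree and estimate uncertainty from the repeats. For each series I will calculate ΔF = F(released) − F(bound), using identical state definitions. If ΔF is smaller with colistin by more than the uncertainty, I will report that it eases calcium release from isolated LPS.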